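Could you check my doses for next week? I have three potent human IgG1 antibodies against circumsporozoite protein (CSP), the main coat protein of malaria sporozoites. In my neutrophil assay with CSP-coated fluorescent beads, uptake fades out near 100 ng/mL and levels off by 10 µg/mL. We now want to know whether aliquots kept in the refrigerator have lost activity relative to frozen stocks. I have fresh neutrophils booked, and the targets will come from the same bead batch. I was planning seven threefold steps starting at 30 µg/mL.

Your targets next week are the same beads that gave you your working range, so that range still applies. Go ahead with the series you planned.

Dosing would need rethinking if you were moving to live sporozoites. Beads can greatly understate the potency of good CSP antibodies, and a parasite titration should be centered on a few ng/mL, well below the point where bead activity vanishes. On your beads, those doses would just give background.

1. Prepare 30, 10, 3.3, 1.1, 0.37, 0.12 and 0.04 µg/mL of each refrigerated and frozen sample. This covers both your floor and your plateau.
2. Keep the bead count, volume, incubation times and washes as before.
3. Run each pair in replicate on one plate with the same donor's neutrophils. Include no-antibody and irrelevant IgG1 wells.
4. Fit the curves and compare the midpoints within each pair, then repeat with another donor.

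A reproducible shift toward higher concentrations in a refrigerated sample indicates lost activity in this assay. Report it as relative potency on CSP-coated beads.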